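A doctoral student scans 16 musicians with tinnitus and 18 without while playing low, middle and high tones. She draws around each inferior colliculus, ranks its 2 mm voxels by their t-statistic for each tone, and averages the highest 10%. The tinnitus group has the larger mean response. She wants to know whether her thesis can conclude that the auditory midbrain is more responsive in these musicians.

Question 1: How do her numbers arise?

Answer: The drawing determines which voxels compete, and ranking retains just a handful, possibly different ones for each tone. Moving the border can replace the winners. This can affect one group more than the other, so the gap might disappear with a shared template and fixed voxels.

Question 2: What should she recompute?

Answer: Above all, she should vary the outline, using both an atlas template and drawings made blind to group. Within each, she should use the top 10% per tone, the top 10% from one F-test of all tones against baseline, and the entire mask. Amplitude is 100 × mean tone coefficient / mean baseline in the same voxels. Each version needs group means and a confidence interval for their difference, using identical participants and models.

Question 3: What if significance disappears with the template?

Answer: That alone does not establish an outline effect. She should subtract template from hand-drawn amplitudes, holding selection constant, and compare these differences between groups. She should also inspect mask volumes, registration, temporal signal-to-noise and voxel locations. A substantially changed gap is method-dependent. The sparse evidence available does not establish which outline is right.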